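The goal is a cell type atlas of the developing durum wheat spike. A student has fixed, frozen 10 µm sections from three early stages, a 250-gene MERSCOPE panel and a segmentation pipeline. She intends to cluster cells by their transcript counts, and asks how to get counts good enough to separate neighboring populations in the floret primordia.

Work backward from the clusters. Each count is a barcode read from fluorescent spots and assigned to a cell outlined with the help of stains. Clustering therefore needs spots and nuclei that exceed the background. Whether tissue is visible depends largely on scattered light, and cell walls probably keep scattering after proteins and lipids are gone. The customary wait for transparency could thus discard every slide the atlas needs.

It follows that digestion should end by the clock. Give embedded sections one day with proteinase K at 47 °C, then one to four days at 37 °C in clearing buffer alone.

It also follows that background needs its own measurement. Ahead of hybridization, take matched 10× DAPI-channel pictures on either side of a 3–8 hour photobleach in 70% ethanol. Look again on the run day, bleaching another 3 hours if necessary. Stain with DAPI and PolyT, and proceed when background is reduced and nuclei are prominent.

No cutoff is established, so calibrate those pictures against early decoding results before clustering.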